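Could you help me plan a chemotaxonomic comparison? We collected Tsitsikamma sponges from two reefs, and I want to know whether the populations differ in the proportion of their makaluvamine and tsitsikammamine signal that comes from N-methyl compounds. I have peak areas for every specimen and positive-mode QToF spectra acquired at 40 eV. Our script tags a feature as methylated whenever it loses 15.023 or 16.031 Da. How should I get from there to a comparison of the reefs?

Rebuild the tags first. Methyl-free pyrroloiminoquinones also give those losses, apparently through core rearrangement, so your proportions could be inflated unequally between reefs.

Tag features as putatively N-methyl only if they match an N-methyl reference spectrum or show an extra CH₂ in both formula and class fragments. Look for 188.08 becoming 202.10 in makaluvamines, and roughly 145.03 becoming 159.05 in tsitsikammamines, checking that other substituents don't explain the carbon.

Then divide N-methyl area by total assigned area for each specimen, and compare reefs using specimens as replicates. Report unassigned signal separately.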